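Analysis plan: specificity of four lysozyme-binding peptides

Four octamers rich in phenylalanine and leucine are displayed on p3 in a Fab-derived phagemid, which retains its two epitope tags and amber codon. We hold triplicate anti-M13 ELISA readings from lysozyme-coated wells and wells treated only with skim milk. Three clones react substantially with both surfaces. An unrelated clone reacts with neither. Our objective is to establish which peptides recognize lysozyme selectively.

No peptide will be classified as nonspecific from the existing readings. Background can arise jointly from a hydrophobic insert and the long tagged linker. The unrelated clone lacks that pairing, and additional blockers would only test the same fusion again.

The deciding comparison will hold each peptide constant and change its linker. Inverse PCR will remove the tags and amber codon, giving signal peptide, octamer, three alanines and p3. Both versions will be adjusted to equal virion concentrations and serially diluted on lysozyme and milk-only wells, alongside peptide-free phage from each vector.

Curves will be interpreted as follows:

- If milk binding falls and lysozyme binding persists, we will retain the peptide in the short vector.
- If milk binding remains, we will investigate affinity for plastic or milk components.
- If lysozyme binding disappears, we will lengthen the spacer.

Support for this spacer is limited, and it is not a proven optimum. Because the deletion changes several features together, we will not attribute improvement to length alone. Retained candidates will be verified as synthetic peptides on the intended support.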